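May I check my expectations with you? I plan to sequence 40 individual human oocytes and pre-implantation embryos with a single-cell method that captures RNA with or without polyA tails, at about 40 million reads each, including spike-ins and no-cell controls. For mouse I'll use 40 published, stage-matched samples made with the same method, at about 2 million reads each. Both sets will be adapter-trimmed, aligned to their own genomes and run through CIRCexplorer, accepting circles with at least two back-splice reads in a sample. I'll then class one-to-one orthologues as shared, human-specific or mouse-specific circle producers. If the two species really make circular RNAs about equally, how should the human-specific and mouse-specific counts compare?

Human-specific genes should greatly outnumber mouse-specific ones, even if the biology is identical.

What bothers me is 40 million reads against 2 million, with the same two-read threshold. Could that gap be harmless? Only if detection were nearly saturated at 2 million, and back-splice reads are usually far too rare for that. A circle averaging ten junction reads in a human sample would average 0.5 in mouse, passing roughly 9% of the time. Having 40 samples rescues some, but the many rare or stage-restricted circles will still be missed. So truly shared genes get labelled human-specific, while most mouse producers also turn up in human. Spike-ins and no-cell controls won't recover reads that were never sequenced.

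I'd repeatedly downsample the human libraries to match the mouse mapped depth, stage by stage, trim to equal read lengths and rerun the classification. Equal production should then give much more similar counts. Even so, sampling will leave spurious "specific" genes on both sides, so confirming individual ones needs deeper mouse data or targeted RT-PCR.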